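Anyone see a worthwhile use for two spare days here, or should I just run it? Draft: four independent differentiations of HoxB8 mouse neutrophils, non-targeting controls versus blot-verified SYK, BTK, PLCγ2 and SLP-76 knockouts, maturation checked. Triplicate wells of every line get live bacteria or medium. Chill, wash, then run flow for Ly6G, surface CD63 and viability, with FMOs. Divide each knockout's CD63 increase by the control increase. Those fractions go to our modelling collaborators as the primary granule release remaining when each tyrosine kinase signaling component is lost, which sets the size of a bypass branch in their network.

These fractions will become numbers in a model, so a knockout retaining 40% of the CD63 increase needs to retain about 40% of the release. Surface CD63 earns its place as a degranulation marker most clearly with soluble stimuli, often with cytochalasin, where primary granules fuse with the plasma membrane and deliver marker and contents together. Live bacteria give the granules another destination. Many fuse with phagosomes, leaving their CD63 inside the cell, while contents can escape from phagosomes that have not yet sealed.

That might cancel in the ratio if every line divided its granules between those routes in the same way. But SYK, PLCγ2 and their partners also contribute to phagocytic and integrin signaling. A knockout that engulfs poorly could send a greater share of its granules to the surface, or retrieve less CD63 from it, and appear to preserve more release than it does. The error could also run the other way. Either would be built into the size of the bypass branch.

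The maturation checks address the risk of comparing cells at different stages, the blots address residual protein, and medium wells handle different baselines. Viability staining excludes leaky cells whose internal CD63 would stain. Four differentiations will show reproducibility, but a routing bias would reproduce too, so none of these establishes that surface signal tracks discharged contents.

I would spend the two days on a paired comparison in the control and all four knockouts under the planned stimulation. Save the supernatants before washing, run the flow as drafted, and measure released myeloperoxidase by ELISA as a fraction of each line's total in unstimulated lysate, with LDH alongside to identify release through lysis. If the knockout-to-control fractions agree with CD63 within replicate scatter, run the draft and send those values. If they diverge without appreciable lysis, use myeloperoxidase release across the four differentiations and give that to the modellers as extracellular release. If lysis is substantial, shorten the stimulation before trusting either number.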